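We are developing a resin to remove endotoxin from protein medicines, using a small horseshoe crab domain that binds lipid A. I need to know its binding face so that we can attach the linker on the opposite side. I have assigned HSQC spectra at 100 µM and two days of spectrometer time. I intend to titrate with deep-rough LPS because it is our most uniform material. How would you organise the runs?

Spend the first day on smooth LPS that has been purified of nucleic acid, protein and capsular material. Uniformity is little help if the ligand disperses badly, and your deep-rough stock could give a blank result despite real binding. The O-antigen on smooth LPS helps keep lipid A available in water.

Put both components in the same buffer with no detergent. Acquire the protein alone, then with 0.1 mg/mL LPS, and calculate the fraction of intensity each peak retains. If little is lost, step through 0.2, 0.5 and 0.8 mg/mL, checking each time. Keep the second day for going towards 2 mg/mL should movement be slight.

Your domain might attach to whole micelles and largely disappear at the middle doses. Do not position a linker from that pattern, since it reveals no face. Successful mapping is documented for only one bacterial transport system, so these checks matter here.

Otherwise, compute √(ΔδH² + (0.14ΔδN)²) and mark residues above two standard deviations. Place the linker away from their cluster and confirm binding afterwards. Do not extract an affinity from this titration.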